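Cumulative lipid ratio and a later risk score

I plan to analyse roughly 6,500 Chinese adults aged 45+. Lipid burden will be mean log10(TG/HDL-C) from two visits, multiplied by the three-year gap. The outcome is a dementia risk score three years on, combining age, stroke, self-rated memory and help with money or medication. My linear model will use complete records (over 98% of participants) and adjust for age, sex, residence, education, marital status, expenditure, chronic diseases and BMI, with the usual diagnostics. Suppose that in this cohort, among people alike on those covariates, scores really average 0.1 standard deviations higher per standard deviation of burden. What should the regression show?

Let's follow what each step does to the numbers. We take logs of the lipid ratio, average two visits and multiply by three. Because everyone has the same gap, that multiplication disappears when we standardise. Changing lipid units only adds a constant. Measurement noise doesn't shrink our target either, since the supposed effect is defined for burden as we calculate it.

Next we drop incomplete records. Could those people differ enough to bias the slope? We lose at most about 130, and differences explained by our covariates do little harm. Even if their true slope were zero or double everyone else's, the estimate would shift by only roughly 0.002. They would have to be extraordinarily extreme on both burden and score to matter.

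Then we adjust. Age is inside the score, and stroke may also be among our chronic diseases, so adjustment removes some of the outcome's own ingredients. That affects interpretation, but our 0.1 is already defined among people alike on those covariates, so we shouldn't expect further shrinkage. Explaining that variance actually improves precision.

For the standard error, we divide the residual standard deviation by the square root of 6,500, allowing a little for correlation between burden and BMI. That gives roughly 0.008 to 0.013.

So we should see a positive coefficient close to 0.1 standard deviations per standard deviation of burden, with a 95% interval of roughly 0.08 to 0.12 and p well below 0.001. Complete records are adequate, and we can report a small, clear association with the risk score, without claiming that lipids cause dementia.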